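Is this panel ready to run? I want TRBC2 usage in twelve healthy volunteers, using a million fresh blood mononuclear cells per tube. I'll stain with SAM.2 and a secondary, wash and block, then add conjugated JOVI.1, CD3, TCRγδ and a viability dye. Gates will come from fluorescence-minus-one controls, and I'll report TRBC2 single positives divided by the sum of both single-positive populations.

Best answer: Your formula discards whatever neither label picks up. That is harmless if both kinds of cell are detected equally well, but when one label is fainter, the discarded cells are mostly of its kind, and its share shrinks.

The faint one here may be SAM.2. Imagine 35 TRBC1+ and 63 TRBC2+ cells, of which only 42 stain. You would report 55% instead of 64%, and differing losses would pass for differences between volunteers. Fluorescence-minus-one controls show where background ends, but not which positives are buried in it.

So run a pilot first. Anti-TRBC2 clones differ, SAM.2 can undercount, and your normalisation won't cancel that. Not every lab sees the problem, so check a few volunteers with your own reagents. Confirm that the secondary ignores the other antibodies and that JOVI.1 stays bright. Among live, single CD3+TCRγδ− cells, you want two separate clusters and roughly 3% double negatives or fewer. If there are many more while TRBC1 is well resolved, try JX1.1 or KFNM. Should nothing pass, healthy cells with two clean TRBC1 peaks let you report the TRBC1-negative fraction as an inferred value. The first choice remains a validated dual stain, with every αβ T cell in the denominator.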